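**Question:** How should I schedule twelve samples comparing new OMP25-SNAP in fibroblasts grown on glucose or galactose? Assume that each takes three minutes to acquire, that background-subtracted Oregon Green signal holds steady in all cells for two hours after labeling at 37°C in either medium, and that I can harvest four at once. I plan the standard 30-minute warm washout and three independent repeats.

**Best answer:** Your schedule leaves living cells time to dispose of a product before you measure it. If one group disposes of it faster, that group will seem to have made less, however carefully you match the timing. This happens in activated CD8+ T cells, where some cells clear newly labeled mitochondrial protein by autophagy during the washout, so synthesis has to be read straight after cold washes.

That error requires specific signal to fall during the wait. Yours is stable in both media for four times the length of the washout, so the rest will simply clear unbound dye.

Keep the standard 30 minutes at 37°C. Run three staggered batches of four, each with two glucose and two galactose samples, leaving enough time between batches for harvesting and twelve minutes of acquisition. Do your three repeats with independent cultures on separate days.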